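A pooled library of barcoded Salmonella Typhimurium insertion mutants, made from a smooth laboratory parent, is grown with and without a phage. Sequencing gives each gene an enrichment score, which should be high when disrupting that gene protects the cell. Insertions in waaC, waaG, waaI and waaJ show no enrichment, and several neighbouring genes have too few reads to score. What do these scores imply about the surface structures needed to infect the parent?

First test an individual ΔwaaB mutant, which loses the core's branch galactose but keeps O-antigen. The need for it follows from how barcodes disappear.

In a simple model, cells are infected at rate

k = aC + b(1 − S).

Here a and b are the rates through the sugar and protein routes, C is 1 when the required sugar is present, and S is 1 when O-antigen shields the protein. Otherwise C and S are 0.

The parent gives k = a. A truncation removing that sugar also removes O-antigen, giving k = b. If b is large enough, both die, and no enrichment appears. Only C = 0 with S = 1 gives k = 0 and reveals the requirement.

So verify a normal ΔwaaB ladder by silver staining, then plate the phage. Resistance reversed by complementation establishes the galactose requirement, whereas sensitivity leaves main-chain sugars unresolved. Because killing can conceal weak binding, also measure adsorption, 1 − (supernatant titre / cell-free titre), on every retested strain, comparing truncations with ΔwaaL. How often phages have this second route is unknown.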